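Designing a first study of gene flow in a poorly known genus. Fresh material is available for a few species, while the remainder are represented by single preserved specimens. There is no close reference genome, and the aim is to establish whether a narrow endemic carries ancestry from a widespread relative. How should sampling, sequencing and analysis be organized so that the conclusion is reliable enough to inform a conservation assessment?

Build the study around whole-genome resequencing against your own draft reference. Assemble one fresh specimen at about 30x HiFi coverage, ideally from a species equally related to both focal taxa to limit mapping bias. If the genome is very large, use target capture of 1,000 or more loci.

Aim for 8 to 10 endemic individuals, and similar numbers of the widespread species from both nearby and distant populations, at 15 to 20x. Include an outgroup and every plausible donor, and prioritize the endemic's closest relative, because the tests depend on that comparison. Single preserved specimens can fill these roles. Pilot a few first, using single-stranded libraries, blanks and damage checks, and confirm that results hold with transversions alone. Keep vouchers and check ploidy.

Estimate the species tree, screen for recent hybrids with PCA and ADMIXTURE, then calculate D statistics with a block jackknife. Estimate amount, direction and timing in bpp, using a few thousand loci from the good genomes. If the focal species are sisters, D cannot detect gene flow shared across their populations, so rely on the modelling.

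Trust a result that survives changes of method, reference and specimens, and support a negative with simulations showing what was detectable. Where species have only one sequence, bpp support for a few percent of ancestry may depend on the species and events included. For a signal that small, compare subsets with an all-species run, with and without major gene flow elsewhere, and report disagreement as unresolved. For the assessment, distinguish ancient ancestry from ongoing hybridization, since it is the latter that can threaten the endemic.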